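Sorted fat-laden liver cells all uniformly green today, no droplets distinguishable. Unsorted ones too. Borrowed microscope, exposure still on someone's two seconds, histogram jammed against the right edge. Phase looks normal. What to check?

Check the exposure first, because the image is saturated. A histogram jammed against the right edge means that droplets and cytoplasm are both being recorded as maximum brightness. With normal phase and the same appearance in unsorted cells, there is no reason to blame the sort.

Drop to about 20 to 50 milliseconds, set the gain low and adjust until the brightest droplets reach roughly three quarters of the histogram range. Use a fresh field, as the last one may have bleached. If it still clips, shorten the exposure further or dim the lamp. Reset the display range too, but retake any saturated images, since contrast adjustment cannot recover them.

If the cells remain evenly green once the histogram is on scale, check the filter cube and focus at 40x or higher, comparing with droplets in phase. Then look at unstained cells at the same settings, since liver cells have appreciable green autofluorescence. If you used BODIPY or Nile Red, wash off excess dye and image in PBS or phenol red-free medium. About 1 to 2 micromolar BODIPY 493/503 for 15 minutes is usually plenty. Cytoplasmic GFP, if present, will look diffuse anyway and calls for a red or far-red droplet stain.

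Once it looks right, save your own preset and use it for both samples.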